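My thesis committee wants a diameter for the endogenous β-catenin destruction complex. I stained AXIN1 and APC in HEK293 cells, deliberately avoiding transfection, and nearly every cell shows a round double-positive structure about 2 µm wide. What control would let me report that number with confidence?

Most people would validate the antibodies and test for chance overlap, but an aggregate passes both checks. In HEK293 cells, resident adenoviral E1B-55k packs endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear body without any transfection. Its visibility varies among labs, and position alone is inconclusive, so check by co-staining E1B-55k. Make a filled three-dimensional mask from that signal, report overlapping objects separately, and measure the remaining foci as candidates. Confirm any size claim after E1B-55k knockdown and in a line lacking the protein.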